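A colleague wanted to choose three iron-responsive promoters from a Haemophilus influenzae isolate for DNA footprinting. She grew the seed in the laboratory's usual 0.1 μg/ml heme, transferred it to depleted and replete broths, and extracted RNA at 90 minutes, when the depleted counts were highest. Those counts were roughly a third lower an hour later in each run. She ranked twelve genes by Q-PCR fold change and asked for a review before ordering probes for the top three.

Harvesting before the counts drop is the customary safeguard, but it does not protect this ranking. In a sensitive strain, total RNA and target mRNA yields can be too erratic for Q-PCR even at maximum viability. The cells probably run short of heme while they can still form colonies. Her repeatable late decline therefore casts doubt on the 90-minute RNA, and her top three genes may owe their places to scatter.

The order should wait until she has corrected the seed culture, most likely by raising its heme to about 2 μg/ml.

1. She should grow seeds for two hours at 37°C in brain heart infusion with 10 μg/ml NAD and a range of heme levels that includes 0.1 and 2 μg/ml.
2. After one wash in phosphate-buffered saline with 0.1% gelatin, cells go at about 2 × 10⁷ CFU/ml into broth with NAD, 150 μM deferoxamine and no added heme.
3. She should plate every 30 minutes through 150 minutes, treating any reproducible fall as a warning about earlier harvests.
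4. Independent cultures must agree in total RNA and target yields at every harvest, including the first. Counts cannot predict this agreement, and the onset and size of the problem are poorly known.
5. The controls hitA, tbp1 and hxuC should rise severalfold or more on depletion and fall when iron and heme return, while ompP2 stays level. Fold change is 2^(−ΔΔCt), where ΔCt is target Ct minus gyrA Ct and ΔΔCt is depleted minus replete ΔCt.
6. She should adopt the lowest seed level that gives lasting viability, consistent RNA and clear regulation.

She can then rank the twelve genes using fresh RNA. If she checks the shortlist in a second isolate, both should receive the same tolerated seed level, so that differences in starvation are not mistaken for differences between promoters.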